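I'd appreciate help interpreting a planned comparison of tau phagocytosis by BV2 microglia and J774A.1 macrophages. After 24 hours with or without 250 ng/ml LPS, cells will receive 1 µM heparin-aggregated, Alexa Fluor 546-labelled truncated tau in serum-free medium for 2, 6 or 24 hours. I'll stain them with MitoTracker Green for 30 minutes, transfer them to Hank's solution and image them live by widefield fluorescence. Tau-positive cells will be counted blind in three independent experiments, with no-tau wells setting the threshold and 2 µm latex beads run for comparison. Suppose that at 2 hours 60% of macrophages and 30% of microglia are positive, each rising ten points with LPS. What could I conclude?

A cell meeting tau aggregates first encounters them at its surface. Within minutes, they can stick to heparan sulfate proteoglycans and other receptors, with no serum proteins to compete. Over two hours, some are engulfed, some enter by macropinocytosis or other endocytosis, and some remain attached outside. Staining and transfer to Hank's solution remove free tau and allow another half hour of uptake, but do not reliably strip bound aggregates.

Alexa Fluor 546 shines both outside and inside the cell, and widefield imaging cannot reliably separate the top of a cell from its interior. MitoTracker marks mitochondria without defining that boundary, while no-tau wells control only for autofluorescence. Surface signal would have to be rare to be ignored, yet at 1 µM, with one bright clump enough to score a cell, it could plausibly account for much of the 30-point gap. LPS also changes spreading and surface receptors, so binding alone could produce the ten-point rise. Latex beads have different surface chemistry and cannot settle this.

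Serum withdrawal could also alter the cells, but two hours is unlikely to stress them enough to explain a twofold difference. It matters more at 24 hours.

The supported conclusion is that twice as large a fraction of J774A.1 cells as BV2 cells carries detectable tau, and that LPS modestly increases this association in both. Greater phagocytosis is not established. Showing internalisation requires validated surface quenching or stripping, or confocal stacks with a membrane marker, alongside a 4 °C binding control. Cytochalasin D would then test actin dependence, although it inhibits macropinocytosis as well as phagocytosis.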